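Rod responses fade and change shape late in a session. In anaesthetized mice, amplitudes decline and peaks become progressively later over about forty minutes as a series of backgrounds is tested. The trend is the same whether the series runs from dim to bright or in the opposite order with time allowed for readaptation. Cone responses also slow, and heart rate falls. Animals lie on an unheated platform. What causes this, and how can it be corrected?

The likeliest cause is hypothermia. Anaesthesia impairs thermoregulation, and a mouse on an unheated platform can lose several degrees in forty minutes. Cooling slows phototransduction and synaptic transmission, giving smaller, later responses, and it also lowers heart rate. Because the trend follows elapsed time in either order and involves cones too, light adaptation is a poor explanation.

To correct it:

- Use a feedback-controlled heating pad with a rectal probe, holding 37 °C to within about half a degree. If it adds electrical noise, use a DC supply or a circulating water pad.
- Start warming at induction, since much heat is lost while you place electrodes, and continue through recovery.
- Cover the body and use prewarmed eye lubricant, because the exposed eye can run cooler than the core.
- Begin once temperature and a reference response have been stable for five minutes.

The quickest check is to record two or three mice with heating, logging temperature and repeating the same dim stimulus at the same adaptation state every ten minutes. Amplitudes holding within roughly 10 to 15%, with steady peak times, would support the diagnosis, as would recovery when you gently rewarm a cooled animal.

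If drift persists at 37 °C, look next at anaesthetic depth and breathing, particularly if heart rate still falls. Isoflurane at about 1 to 1.5% is usually enough for maintenance. With ketamine and xylazine, give supplemental oxygen and top up with ketamine alone if your protocol allows, since xylazine itself slows the heart. If only amplitude keeps falling, check for corneal drying, lens clouding or a shifting electrode.

Treat the existing series cautiously, because background and temperature changed together. Averaging the two orders only partly cancels the drift, so repeat the key conditions in warmed animals before drawing conclusions about kinetics.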